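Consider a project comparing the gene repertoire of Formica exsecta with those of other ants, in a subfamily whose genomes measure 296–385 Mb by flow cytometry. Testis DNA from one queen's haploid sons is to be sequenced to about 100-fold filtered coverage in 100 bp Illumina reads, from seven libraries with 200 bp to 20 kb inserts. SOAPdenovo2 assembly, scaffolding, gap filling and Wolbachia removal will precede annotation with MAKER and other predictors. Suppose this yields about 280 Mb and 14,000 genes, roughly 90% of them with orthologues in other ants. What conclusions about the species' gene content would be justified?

Your assembly would be about 5–27% smaller than the flow cytometry range, but those figures come from other species and include satellite DNA that short reads collapse. Could the shortfall hide many genes? It would need to lie substantially in gene-rich sequence, whereas haploid brothers, 100-fold coverage and inserts up to 20 kb should recover unique coding regions well. Around 14,000 genes is also ordinary for an ant. The 90% orthology supports your models, although it cannot count absent genes, so report BUSCO completeness too.

Errors cancel less well when you compare particular families. Other ants were assembled and annotated differently, and tandem arrays such as odorant receptors are easily collapsed or missed. Likewise, Wolbachia filtering could discard real nuclear insertions. Both could alter individual claims, but are unlikely to change the overall picture.

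You could reasonably conclude that F. exsecta has a typical ant repertoire of roughly 14,000 predicted genes, mostly shared with other ants, in a draft suitable for broad comparison. Treat the remaining 10% as genes without detected orthologues, since some will be divergent, fragmentary or spurious. Before claiming a specific loss, expansion or novel gene, check raw reads, depth and synteny, and annotate that family consistently across species.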